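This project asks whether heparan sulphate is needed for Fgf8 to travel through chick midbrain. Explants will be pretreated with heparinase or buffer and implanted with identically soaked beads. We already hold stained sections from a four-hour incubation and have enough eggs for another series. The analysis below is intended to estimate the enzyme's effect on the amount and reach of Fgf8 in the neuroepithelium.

Compare the beads themselves before comparing any gradients. For each explant, we will read an unsaturated, narrow strip just within the bead's perimeter and subtract the corresponding blank-bead value. The new series will cover one, two and four hours, with both groups processed together. Two-way ANOVA with confidence intervals will show whether and when the sources diverge.

This takes priority because beads in tissue lacking heparan sulphate can run down while control beads stay bright. Faint staining at four hours could therefore conceal extensive early spread. The timing in chick is uncertain and must come from our own series.

Next we will extract background-corrected profiles in 10 µm steps over 200 µm, scaled to the earliest controls' mean first ring. We will calculate areas and fit log I = a + b log d, for intensity I at distance d, if residuals support it. Only times with matching beads will support conclusions about tissue. Times with unequal beads will be reported as confounded, without dividing by bead intensity, because the final reading does not capture earlier delivery.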